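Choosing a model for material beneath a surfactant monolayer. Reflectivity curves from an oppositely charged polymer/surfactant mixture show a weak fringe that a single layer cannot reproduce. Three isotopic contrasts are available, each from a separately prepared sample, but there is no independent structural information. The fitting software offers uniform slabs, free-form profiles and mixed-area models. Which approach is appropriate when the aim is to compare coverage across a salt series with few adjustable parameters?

Use uniform slabs: tails, headgroups and one solvated layer beneath, co-refined across the three contrasts.

- Fix molecular volumes and headgroup thickness, require equal numbers of heads and tails, and set roughness from surface tension.
- Fit surfactant coverage and the underlayer's thickness and volume fraction, using the same model throughout the series.
- Compare adsorbed amounts, because thickness multiplied by volume fraction is better determined than either alone.

If the fringe persists, allow surfactant in the underlayer before adding another slab. If just one contrast misfits, free its underlayer coverage, allowing zero, while sharing thicknesses and the monolayer with its bound polymer. Preparation or possibly deuteration itself can change that coverage, and repeat samples help distinguish them. If the fit clearly improves, compare salt concentrations within one contrast.

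Free-form profiles are underdetermined here, but can check at one salt concentration whether coverage depends on the model. Reserve mixed-area models for evidence of domains larger than the neutron coherence length, for example from Brewster angle microscopy.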